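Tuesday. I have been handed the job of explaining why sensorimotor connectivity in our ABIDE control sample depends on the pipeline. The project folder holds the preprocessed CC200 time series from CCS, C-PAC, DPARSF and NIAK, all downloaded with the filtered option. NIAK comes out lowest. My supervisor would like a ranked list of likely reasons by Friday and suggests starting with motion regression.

The word "filtered" here is only a download label, and ABIDE's filtered NIAK series duplicate its unfiltered ones, while the other three are band-passed. Ranking documented steps would miss that.

I'll confirm it in our copy by fetching both variants and checking whether each subject's maximum absolute difference is zero. Spectra, using each site's repetition time, will show which series retain power above 0.1 Hz. Then I'll recompute the paired gaps in arctanh(r) with everything unfiltered. I expect filtering to explain only a modest gap, so whatever survives needs separate tests.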